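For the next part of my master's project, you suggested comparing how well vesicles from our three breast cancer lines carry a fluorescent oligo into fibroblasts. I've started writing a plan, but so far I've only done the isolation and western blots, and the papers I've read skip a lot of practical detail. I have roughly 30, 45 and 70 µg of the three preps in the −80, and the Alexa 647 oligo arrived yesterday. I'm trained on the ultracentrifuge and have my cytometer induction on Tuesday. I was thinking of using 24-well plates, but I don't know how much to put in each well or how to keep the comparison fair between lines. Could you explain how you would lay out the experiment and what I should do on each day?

Your 24-well plates are fine. Use equal vesicle protein and oligo for every line, and skip cleanup after loading. At this scale, one ultracentrifugation can lose nearly all the signal, making a good carrier look inactive.

Pilot 5, 10 and 15 µg per well from your 70 µg prep, keeping oligo constant. Your smallest prep allows three single-well runs at 10 µg or two at 15. Delivery can be modest, so you may need more vesicles.

1. On Tuesday, ask about Alexa 647 settings and a compatible viability dye.

2. The day before dosing, seed about 40,000 fibroblasts per well.

3. On dosing day, mix each well's vesicles with 1 nmol oligo in 20 µL total, using Opti-MEM, and freeze-thaw three times. Process an oligo-only tube identically.

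4. Add each whole mixture to its well, in a final 250 µL of medium with vesicle-depleted serum (4 µM oligo, including the oligo-only well). Include untreated and lipofected controls.

5. After four hours, wash twice, trypsinise and record median fluorescence and percent positive from 10,000 live single cells. Subtract the oligo-only median to estimate the vesicles' contribution.

For fairness, run all three lines together and match particle numbers if you can count them. Differences will reflect both loading and uptake, so check loading on aldehyde/sulfate latex beads if material allows. If free oligo swamps the signal, scale up, use size exclusion or 100 kDa filters, and verify recovery. Aliquot at the first thaw, and remember that generalising about the lines will need independent isolations.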